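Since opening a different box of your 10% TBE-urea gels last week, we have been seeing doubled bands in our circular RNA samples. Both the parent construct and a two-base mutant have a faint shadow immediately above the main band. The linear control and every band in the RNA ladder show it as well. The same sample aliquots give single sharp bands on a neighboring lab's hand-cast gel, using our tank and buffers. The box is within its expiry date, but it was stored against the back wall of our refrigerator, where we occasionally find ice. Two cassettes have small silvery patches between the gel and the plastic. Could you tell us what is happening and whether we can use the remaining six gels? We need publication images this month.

The gels have most likely been damaged by freezing, and I wouldn't use the remaining six for publication images. The silvery patches suggest that the gel has separated from the cassette. Sample can then seep along the gap or migrate unevenly through the gel's thickness, giving every band a shadow. Since the ladder is doubled too, and the same aliquots run cleanly on another gel with your tank and buffers, your RNA and equipment look fine.

Warming won't reverse the damage, and cassettes that look normal may also be affected. Discard the two with patches if they're among the six, and keep the others only for rough checks. Avoid them for quantification, purification or judging circle purity, where a shadow could pass for another RNA species.

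To get your images this month:

- Arrange a replacement box now, ideally from another lot. Send technical support the lot number, storage history, and photographs of the patches and both gels. Shipping damage or a manufacturing fault is less likely, but worth having checked.
- Store new gels at the labeled temperature on a middle shelf, away from the back wall and cold air outlet. A minimum/maximum thermometer beside them will reveal overnight freezing.
- Run the ladder and linear control on one new gel and one old gel together. Shadows on only the old gel confirm that the box is at fault. If both show them, report that too, with your running conditions.
- Use hand-cast 10% gels with 7 to 8 M urea if delivery is slow or the shadows persist. Your neighbors' recipe already works and is perfectly suitable for publication. Keep the percentage and crosslinker ratio consistent across figures, because circles shift relative to linear markers as these change.

For the final run, flush the urea from the wells immediately before loading, and keep samples to about 5 to 10 microliters for the sharpest bands.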